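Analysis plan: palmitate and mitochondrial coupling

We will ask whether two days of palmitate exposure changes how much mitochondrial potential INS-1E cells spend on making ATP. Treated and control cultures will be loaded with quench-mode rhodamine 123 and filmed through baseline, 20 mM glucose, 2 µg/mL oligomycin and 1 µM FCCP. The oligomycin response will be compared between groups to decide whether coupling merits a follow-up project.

The endpoint will be the nuclear fluorescence change after oligomycin, relative to a vehicle well from the same treatment group. Whole-cell intensity is unsuitable because it reports cytosolic dye only while mitochondrial brightness holds steady. Oligomycin dims the mitochondria of glucose-stimulated INS-1E cells, producing a false hyperpolarization. A group difference in that dimming could be mistaken for altered coupling.

Images will be acquired at 60×, NA 1.4, and about 0.18 µm per pixel. Spatial high-pass filtering will isolate mitochondrial fluorescence, which will be plotted separately to display the dimming. On a maximum projection of those images over time, we will draw nuclear regions that no mitochondrion enters, then measure them in unfiltered, background-subtracted frames.

Nuclear signals must decrease with glucose and increase with FCCP. Failing that, the assay will move to calibrated, nonquenching TMRM.

A whole-cell decline with a level nuclear trace will not count as hyperpolarization. We will score hyperpolarization when both decline more than with vehicle. If nuclear responses differ between palmitate and control, we will proceed to calibrated measurements of that difference. A whole-cell difference alone will not trigger the follow-up.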